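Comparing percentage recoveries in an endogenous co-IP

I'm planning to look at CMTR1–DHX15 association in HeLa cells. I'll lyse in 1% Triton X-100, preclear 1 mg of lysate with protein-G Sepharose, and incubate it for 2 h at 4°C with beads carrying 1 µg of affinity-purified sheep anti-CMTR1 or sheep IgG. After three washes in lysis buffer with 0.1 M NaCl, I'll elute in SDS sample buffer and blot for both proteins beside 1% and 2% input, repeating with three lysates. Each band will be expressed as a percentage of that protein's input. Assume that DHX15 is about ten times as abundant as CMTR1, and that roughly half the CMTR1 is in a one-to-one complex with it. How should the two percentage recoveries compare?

The comparison follows from counting molecules. For every 100 molecules of CMTR1, the lysate contains about 1,000 of DHX15, and 50 of each are in the complex. The complex therefore holds 50% of the CMTR1 but only 5% of the DHX15. If the antibody captures a fraction of the CMTR1, free and bound alike, it brings down that same fraction of this 5%. Because each band is compared with its own input, differences in sensitivity between the two blotting antibodies cancel.

One risk is that the complex dissociates during incubation and washing, or that the antibody favours free CMTR1. Either would lower DHX15 recovery and widen the gap; losing half the complexes would double it. However, cold Triton buffer with 0.1 M NaCl is mild, and a polyclonal antibody usually recognises several epitopes, so nothing here suggests severe loss.

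Nonspecific binding of the abundant DHX15 could narrow the gap, since even 0.2% of input would be noticeable beside a specific recovery of 1%. Preclearing should limit this, and the sheep IgG lane measures it for subtraction. A separate practical concern is that the CMTR1 band will probably be much stronger than the 2% input. Loading a diluted portion of the eluate would keep it within the calibrated range and prevent saturation from compressing the difference.

The percentage recovery of DHX15 should therefore be about one twentieth that of CMTR1, or somewhat less if some complex is lost. For illustration, 20% recovery of CMTR1 would give about 1% of DHX15, and 40% would give about 2%. A DHX15 band resembling the input lanes beside a strong CMTR1 band is thus fully consistent with half the CMTR1 being in the complex.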